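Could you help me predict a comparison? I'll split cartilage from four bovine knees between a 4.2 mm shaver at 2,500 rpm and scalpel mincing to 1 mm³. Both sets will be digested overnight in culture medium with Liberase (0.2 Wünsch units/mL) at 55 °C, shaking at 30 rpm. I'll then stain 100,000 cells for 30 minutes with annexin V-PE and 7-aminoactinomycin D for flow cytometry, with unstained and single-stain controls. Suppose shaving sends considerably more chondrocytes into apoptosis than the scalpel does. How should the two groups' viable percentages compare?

Before predicting from the cutting method, consider what the digestion does to the cells. Liberase releases chondrocytes and can trim surface proteins, but annexin V binds a lipid, so that should matter little. Gentle shaking and culture medium are also unremarkable. The temperature is another matter. The thermolysin in Liberase tolerates 55 °C, but bovine chondrocytes do not. At that temperature their proteins denature and their membranes fail within minutes to tens of minutes, and millimetre fragments offer no insulation overnight.

The stains will then report heat damage. 7-aminoactinomycin D enters the permeable cells, and annexin V reaches phosphatidylserine on the inner face of their membranes, so they appear double positive whether or not they were ever apoptotic. Unstained and single-stain controls set gates and compensation but cannot reveal the cause of death. Any double-negative events would probably be matrix debris or cell remnants, and you may struggle to recover 100,000 intact cells.

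I would therefore expect viability near zero in both groups, with no meaningful difference, even if shaving really does cause much more apoptosis. Check whether 55 °C is a transcription error, and digest at 37 °C for the shortest time that releases the cells, staining in calcium-containing binding buffer. The shaver group should then show a lower viable percentage. Record viable cells per gram as well, because cells that disintegrate during digestion drop out of the percentage and can shrink the apparent difference.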